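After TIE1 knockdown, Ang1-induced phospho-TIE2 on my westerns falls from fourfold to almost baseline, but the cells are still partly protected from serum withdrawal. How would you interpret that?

My best bet is that TIE1 is needed for full TIE2 activation, but enough signalling remains to support some survival. Downstream amplification means that phosphorylation barely visible on a western can still be useful to the cell.

I'd consider these explanations, in order:

1. Residual TIE2 activity is sufficient, perhaps in cells that escaped knockdown. Phospho-AKT should then be better preserved than phospho-TIE2. Titrate Ang1 from about 25 to 500 ng/mL, since a saturating dose can hide a large loss of sensitivity.

2. The blot misses the relevant signal. It samples minutes, whereas survival reflects a day or more. Try 5, 15, 30, 60 and 240 minutes, and if you use a site-specific antibody, immunoprecipitate TIE2 and probe for total phosphotyrosine. Check that total TIE2 hasn't fallen too. Either blot also averages over all the cell's TIE2, so a small active pool at cell-cell junctions can read as baseline. Whether one persists without TIE1 is uncertain, but you can check by staining confluent knockdown cells for phospho-TIE2 (Tyr992) and total TIE2, comparing their ratio within junctions with and without Ang1.

3. The knockdown changes survival by itself. Compare Ang1 with vehicle within each siRNA group, and confirm with a second siRNA. If knockdown cells survive equally well without Ang1, there is no residual Ang1 effect to explain.

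4. Ang1 is acting through integrins. This is possible, but I'd pursue it only if protection survives removal of TIE2.

The most informative next experiment is control, TIE1, TIE2 and double knockdown, each with and without Ang1, keeping total siRNA constant. Measure phospho-AKT at 15 to 30 minutes and caspase 3/7 activity, normalised to cell number, after roughly 6 and 24 hours of withdrawal. Verify knockdown at the end of the assay.

If the double knockdown removes the remaining protection, it was running through TIE2. If protection persists despite good TIE2 depletion, try a beta1 integrin blocking antibody, with an antibody-only control because loss of adhesion itself kills endothelial cells. If incomplete knockdown leaves things ambiguous, move to CRISPR.

For now, you can say that TIE1 depletion strongly reduces acute, whole-cell TIE2 phosphorylation without abolishing protection, but you can't yet call that protection TIE2 independent.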